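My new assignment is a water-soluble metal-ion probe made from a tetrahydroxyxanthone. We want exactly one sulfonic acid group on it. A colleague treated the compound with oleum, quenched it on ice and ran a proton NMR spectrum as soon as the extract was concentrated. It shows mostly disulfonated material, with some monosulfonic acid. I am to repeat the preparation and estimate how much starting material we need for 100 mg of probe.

Scaling from that ratio assumes it holds still, and on such a hydroxyl-rich ring it may not. Sulfonation is reversible. Crude di- and trisulfonated emodin fall all the way back to one monosulfonic acid within about three hours in acetonitrile/hexane, without heat. Our major impurity might likewise turn into product.

Emodin is the only precedent I have, and arguments about crowding cannot predict where my xanthone will stop. I therefore need a time course before ordering anything.

I will record a spectrum immediately after workup, noting the time since quenching. Then I will stir all the crude, unneutralized and only routinely dried, in acetonitrile/hexane at room temperature. After one and three hours I will examine each layer and any precipitate. Dividing resolved integrals by their proton counts and normalizing to the total gives mole fractions. An internal standard will distinguish real growth from losses, and parent xanthone will tell me I have overshot.

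If the disulfonated signals are still falling, I will wait and purify when they disappear. If they hold steady, separation or milder sulfonation is justified.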